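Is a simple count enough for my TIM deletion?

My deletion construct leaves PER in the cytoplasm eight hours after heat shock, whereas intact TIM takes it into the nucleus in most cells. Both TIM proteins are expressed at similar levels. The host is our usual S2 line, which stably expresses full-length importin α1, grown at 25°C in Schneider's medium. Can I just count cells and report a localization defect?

Best answer: Yes. Poor entry becomes hard to interpret when an S2 subline has too little importin α1, because even normal PER and TIM then linger outside the nucleus. That is when you compare supplemented and unsupplemented cultures. Your line already supplies the full-length protein, and intact TIM gets in, so a shortage does not explain this result.

Tally cytoplasmic, uniform and nuclear cells without knowing which construct you are viewing, at least 100 per condition, across independent transfections. Then report that the deletion impairs PER nuclear accumulation in this line.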